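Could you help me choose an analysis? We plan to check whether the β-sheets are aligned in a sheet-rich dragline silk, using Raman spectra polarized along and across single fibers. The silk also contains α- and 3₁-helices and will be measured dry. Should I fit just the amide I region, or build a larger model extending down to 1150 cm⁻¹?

With a mixed material, I first ask whether the chosen peak combines contributors of opposite sign, since these can average to nothing. Your two helix types share 1658 cm⁻¹, where they can probably mask each other's alignment.

Your question, though, concerns the sheets. They have their own component at 1671 cm⁻¹, which is a standard reporter of orientation in sheet-rich silk.

The amide I fit is enough. Include peaks at 1640, 1658, 1671, 1684 and 1698 cm⁻¹, sharing positions and widths between the two spectra and preserving relative intensities. Then compare the heights at 1671. Sheets whose strands follow the fiber axis will give the stronger peak in perpendicular polarization.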